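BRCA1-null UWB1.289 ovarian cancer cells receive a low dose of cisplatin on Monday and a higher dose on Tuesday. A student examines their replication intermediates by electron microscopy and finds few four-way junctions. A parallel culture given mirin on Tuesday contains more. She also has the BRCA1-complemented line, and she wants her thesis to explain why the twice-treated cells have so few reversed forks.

**Does the rescue establish degradation?**

No. Mirin also suppresses detectable gaps behind forks and may, though this is unproven, divert repriming forks into reversal.

**What should she measure?**

She should measure degradation with DNA fibers, using Tuesday's dose alone as the positive control. She should also score reversal without mirin in the complemented line, with and without Monday's dose.

**How should she interpret the results?**

Mirin-sensitive tract shortening supports degradation. Intact tracts exclude extensive degradation and, with reduced reversal in complemented cells and more daughter-arm gaps, support infrequent formation.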